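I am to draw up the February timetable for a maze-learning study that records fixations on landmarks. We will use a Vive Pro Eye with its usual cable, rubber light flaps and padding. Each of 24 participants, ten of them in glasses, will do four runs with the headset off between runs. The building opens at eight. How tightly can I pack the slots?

Every break means reassembling a tight stack of equipment on someone's face. Each reassembly gives flexible parts another chance to land across a sensor, so one good fit doesn't guarantee the next.

For my ten in glasses, that makes forty chances for frames to fold the flaps over the infrared illuminators, possibly with no change in what they see. This probably causes failed calibrations, and on a rushed timetable we would drop those people as untrackable.

They generally calibrate with the flaps down and the headset warm, though less accurately and precisely, so I'll time a pilot fitting and validation with glasses and allow four per slot. No warm-up time is established, so the first booking must wait until headset lenses and glasses stay clear when worn. Every fitting will include folding the flaps away from the lenses, and every slot will have room to remove the headset, check flaps and fog, and retry.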